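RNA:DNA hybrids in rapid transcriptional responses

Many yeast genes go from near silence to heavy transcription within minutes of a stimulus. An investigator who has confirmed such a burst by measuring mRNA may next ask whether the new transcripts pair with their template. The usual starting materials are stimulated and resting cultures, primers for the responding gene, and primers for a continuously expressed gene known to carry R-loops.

Purified DNA retains only those hybrids that survive its preparation. Newly induced hybrids are probably too unstable, so S9.6 immunoprecipitation (DRIP) can come up empty at the responding gene while succeeding at the control.

Use R-ChIP instead. Crosslink cells expressing tagged RNase H1 during induction, immunoprecipitate the enzyme from sheared chromatin, and quantify the bound DNA by qPCR. Enrichment over resting cells, an intergenic site and an induced empty-vector strain indicates hybrids indirectly. Support for this preference is narrow, so run both assays when examining a new gene.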